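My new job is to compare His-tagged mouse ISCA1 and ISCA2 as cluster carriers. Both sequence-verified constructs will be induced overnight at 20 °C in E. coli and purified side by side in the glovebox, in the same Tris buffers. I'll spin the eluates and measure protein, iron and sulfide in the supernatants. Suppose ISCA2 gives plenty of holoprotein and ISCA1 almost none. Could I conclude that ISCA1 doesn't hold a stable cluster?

A cloning error would be most people's first thought, but both sequences are verified. The weaker link is that I'd be reading an intrinsic property from what survives one procedure. Identical handling looks fair, yet if it suits only one protein, the comparison measures tolerance of the handling.

The glovebox suits ISCA2. ISCA1 can precipitate there, although in air it can remain soluble with a nearly full [2Fe–2S] cluster that it will pass to aconitase. My spin would discard the precipitate, and I'd dismiss a competent carrier. Its yield can also be about eightfold lower anyway. There's no known mechanism for the precipitation, and labs don't all get the same result, so I have to see for myself.

That conclusion must wait until each protein has had its atmosphere chosen separately, whatever later assays require. I'll split the ISCA1 pellet between cold air and the box without changing buffers. Oxygen can leave a protein loaded with a different or relocated cluster, so I'll read the UV-visible spectra first and stay anaerobic if they differ. If they agree, I'll compare moles of soluble monomer × occupancy / 2, taking occupancy as the lower of iron and sulfide per monomer. If air alone gives protein, I'll ask for whole-cell Mössbauer on induced and uninduced ⁵⁷Fe cultures, which should show whether [2Fe–2S] was there before lysis.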